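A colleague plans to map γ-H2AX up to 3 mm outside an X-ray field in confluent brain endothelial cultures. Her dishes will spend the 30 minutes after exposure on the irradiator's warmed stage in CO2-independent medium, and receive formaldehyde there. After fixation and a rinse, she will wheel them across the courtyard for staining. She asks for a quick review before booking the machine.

The plan is sound. A trolley ride matters when it falls between irradiation and fixation, because moving these cells while they are responding lowers the distant bystander signal relative to that at the field's border. Her cells, however, will already be fixed when they leave the stage. Signalling will have stopped and the γ-H2AX marks will be preserved, so crossing the courtyard cannot weaken the response. She needs neither a special carrier nor extra transport controls. She should book the machine and wheel the dishes over as planned.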